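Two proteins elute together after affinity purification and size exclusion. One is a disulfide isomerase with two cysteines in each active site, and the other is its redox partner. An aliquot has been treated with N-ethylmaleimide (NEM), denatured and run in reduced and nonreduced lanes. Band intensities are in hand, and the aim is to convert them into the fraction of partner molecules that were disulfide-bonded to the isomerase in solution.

Let f be the fraction linked in solution, and let s be the share of those links that survives sample preparation. After reduction, all the partner runs as monomer, with intensity R. At equal loading, the nonreduced monomer has intensity N = R(1 − fs). The apparent linked fraction is therefore:

L = 1 − N/R = fs.

The usual reading assumes that s is 1. However, the isomerase's second, resolving cysteine sits beside the link. If folding shields it from NEM, it can attack as SDS opens the protein, outrunning the surrounding reagent. Most links may be lost. Because more NEM or time need not reach that thiol, L can plateau while s remains small. Thus L is only a lower bound on f, and further measurements are needed.

1. Find the ceiling. Determine the partners' molar ratio on a reducing gel to obtain the associated fraction, A. For a one-to-one complex, L ≤ f ≤ A.
2. Find the floor. Measure L after 10 minutes in 20 mM NEM at room temperature and 5 minutes at 95°C in nonreducing SDS buffer. A wide gap below A means that either f or s is small.
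3. Push s toward 1. Substitute alanine for the resolving cysteine and process that complex in parallel. This is the most informative test, since a steep rise in L implicates that residue. If partner folding suffers, co-express an isomerase that does not co-purify.
4. Confirm that the species is the same. Alter each active site separately and demand wild-type migration, as the wrong site may yield a non-native adduct.
5. Test whether A depends on the bond. Remove the partner's candidate linking cysteine and look for stable protein that no longer co-purifies with the isomerase.

Report A and both values of L. The mutation can raise f as well as s, so their ratio is no correction factor. The shielding explanation rests on limited, indirect evidence, which is another reason to run step 3 on each new complex.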